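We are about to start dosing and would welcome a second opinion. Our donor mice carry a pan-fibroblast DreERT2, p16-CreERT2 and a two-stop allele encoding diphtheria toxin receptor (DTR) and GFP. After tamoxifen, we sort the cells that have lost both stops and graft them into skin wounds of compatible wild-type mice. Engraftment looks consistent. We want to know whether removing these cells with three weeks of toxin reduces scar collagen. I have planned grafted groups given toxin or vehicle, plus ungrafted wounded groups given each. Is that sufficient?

A rushed analysis of intact two-stop mice can blame target removal for scarring caused by bystander death. That risk arises when the broad driver leaves a whole lineage behind one possibly leaky stop during weeks of toxin. If you were dosing the donors, I would ask for fibroblast-Dre/DTR littermates given both tamoxifen and toxin.

Your recipients, however, are wild type. Their fibroblasts have no DTR allele, and the cells you graft are the intended targets. The large population with one remaining stop stays behind in the donors, so an extra donor genotype is unnecessary.

Run your four groups as planned. Randomize the recipients, spread each cell preparation evenly between toxin and vehicle, and keep wound size and harvest time constant. Confirm that toxin removes the GFP-positive cells, then measure collagen blind to treatment. Calculate the toxin-minus-vehicle difference in grafted mice and subtract the corresponding difference in ungrafted mice, which accounts for general effects of dosing. You can read what remains as the effect of ablating the grafted cells.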